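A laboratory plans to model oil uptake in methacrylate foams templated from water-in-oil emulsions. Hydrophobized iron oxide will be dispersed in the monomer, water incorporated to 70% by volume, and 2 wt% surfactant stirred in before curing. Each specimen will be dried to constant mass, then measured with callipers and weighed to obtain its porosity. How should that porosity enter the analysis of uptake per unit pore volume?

Drying shrinkage is the familiar objection, but the dimensions are taken after drying. Less obvious is that the analysis needs connected pores, while the ingredient meant to connect them is supplied sparingly, and only after another has claimed the droplet surfaces. A tightly held first layer can restrict whatever follows, without any visible sign in the mixture.

With hydroxyapatite particles, late surfactant can leave pores sealed, probably because little of it passes through their shells. Iron oxide may do the same. Porosity calculated from density counts sealed and open pores alike, so it would overstate the accessible volume. Uptake per unit pore volume would come out low, and the polymer might be wrongly judged to have little affinity for oil. This remains a suspicion, since the particles differ and findings vary among laboratories.

The preparation should therefore be settled before the model. Divide the water into three portions and incorporate two. Add the surfactant, diluted in an equal mass of reserved monomer, immediately before the third, so that it is present as new interface forms. Emulsify by shaking, because centrifugal mixers suited to surfactant emulsions may fail with particles. At the same dose, compare this with final addition and with premixing, which can prevent a stable emulsion. Examine fractured specimens by electron microscopy, choose the order that gives the best windows, and normalize uptake to the measured open porosity of foams made that way.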